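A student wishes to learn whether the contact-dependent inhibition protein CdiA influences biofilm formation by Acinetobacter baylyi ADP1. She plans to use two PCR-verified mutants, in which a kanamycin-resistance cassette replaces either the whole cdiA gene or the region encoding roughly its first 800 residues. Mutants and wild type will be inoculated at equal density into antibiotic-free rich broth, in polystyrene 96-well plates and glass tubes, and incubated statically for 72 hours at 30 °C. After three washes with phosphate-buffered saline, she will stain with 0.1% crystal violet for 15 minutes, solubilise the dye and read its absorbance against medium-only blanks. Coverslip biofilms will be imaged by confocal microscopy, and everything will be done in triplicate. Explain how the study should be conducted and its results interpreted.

Crystal violet tells us how much material stays attached after washing, so let's ask what else could change that. Could a mutant simply grow faster? After 72 hours in rich broth, all three strains should be long past exponential growth, and a small head start will have largely vanished. To explain, say, twice the staining, we would need something like twice the final yield, which is unlikely from losing one secreted protein. Reading culture density in resuspended parallel wells will check this easily.

Could the cassette disturb the downstream immunity gene? It might, but the full deletion removes the toxin, and the partial deletion removes the signal needed to export it, so neither should deliver it to siblings. Agreement between the mutants would be reassuring, while disagreement would make us look for a residual fragment or a cassette effect.

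We can therefore run the study as planned. We start from independent cultures, wash every strain equally gently, rinse away free dye, solubilise in a fixed volume and subtract the blanks. Because ADP1 is aerobic, we position coverslips across the air–liquid boundary and image at matching heights. We compare each mutant with wild type separately on polystyrene and glass.

If both mutants stain more at similar growth, CdiA restrains biofilm accumulation, and if both stain less, it promotes it. No difference means no detectable effect under these conditions. Confocal thickness and coverage should support the staining and may reveal structural changes it misses. Restoring cdiA would confirm the attribution, though these assays won't tell us whether adhesion or toxin delivery is responsible.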